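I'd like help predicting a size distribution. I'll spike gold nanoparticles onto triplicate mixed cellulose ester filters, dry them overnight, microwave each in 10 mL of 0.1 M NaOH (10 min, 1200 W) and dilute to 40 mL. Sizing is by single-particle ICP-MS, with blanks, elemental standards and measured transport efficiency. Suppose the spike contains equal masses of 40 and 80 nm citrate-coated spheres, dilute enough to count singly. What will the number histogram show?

Let's follow a particle through. It dries onto the filter, sits in hot alkali while the cellulose ester breaks down, and is then diluted and vaporised in the plasma, where we measure its gold mass.

Does it meet another particle? Sodium at 0.1 M screens citrate's repulsion, so collisions could stick. But if we count roughly 100,000 particles per mL, the digest holds only about four times that, and even diffusion-limited pairing takes on the order of a day or longer. We heat for ten minutes. During drying, such a sparse spike is spread over a large internal filter surface, so few particles should touch.

Does it lose gold? Hydroxide alone barely attacks the metal. Decomposing cellulose nitrate can yield traces of gold-binding species, including cyanide, but it also yields reducing sugar fragments, and the hot exposure is brief. We would need to remove 27% of a particle's mass to shrink its diameter by 10%. That seems unlikely with prompt measurement, and comparison with the untreated spike would reveal it.

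Now we count. Doubling the diameter multiplies mass by eight, so equal masses give eight small particles for every large one. Both sizes exceed the usual gold detection limit of roughly 10–20 nm.

We should therefore see two resolved peaks near 40 and 80 nm, with areas of about 8:1, or 89% and 11% of events. Peak heights may differ from that ratio because the widths differ. Any doublets would add a small shoulder near 50 nm.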